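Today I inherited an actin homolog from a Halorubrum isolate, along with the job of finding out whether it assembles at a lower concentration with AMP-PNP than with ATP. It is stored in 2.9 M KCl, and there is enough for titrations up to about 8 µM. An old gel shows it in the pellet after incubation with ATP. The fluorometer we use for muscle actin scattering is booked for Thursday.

My instinct is to add nucleotide and watch the trace climb. But a haloarchaeal actin can sediment in this much salt without scattering detectably, so I could spend the whole stock on flat lines. I need PEG ready. It probably collects short or unstable filaments into bundles that scatter more, though that explanation is untested.

First I'll look for tryptophan in the sequence and use BCA for concentrations if there is none. Then I need a PEG-free reference for each nucleotide: 2.5 mM Mg-nucleotide, three hours at 37 °C, and 30 minutes at about 436,000 × g. The x-intercept of pelleted against total protein gives the critical concentration, Cc. I won't rely on a supernatant plateau, which inactive protein can spoil.

Next I'll exchange into nucleotide-free 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP.

The deciding step is a pilot at 8 µM with 3 mM MgATP, with and without 17.6% PEG 8000, plus ADP and protein-free tubes. That percentage rests on one protein, so I'll tune it until ATP stands out and ADP stays near background. PEG can bring KCl out of solution, so I must look for crystals and track final salt. If the plain sample scatters well, I'll skip PEG.

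For each nucleotide, I'll incubate a series bracketing its pelleting Cc, with several points below it, for three hours at 37 °C. I'll read at 90° and 315 nm, reread later to confirm a plateau, subtract matching PEG blanks, and fit I = b + m·max(0, C − Cc), with C as total protein.

Crowding can move Cc, so I'll report both assays' values as apparent. The bundles won't tell me about dynamics in cells, and salt crystals make negative staining a poor check.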